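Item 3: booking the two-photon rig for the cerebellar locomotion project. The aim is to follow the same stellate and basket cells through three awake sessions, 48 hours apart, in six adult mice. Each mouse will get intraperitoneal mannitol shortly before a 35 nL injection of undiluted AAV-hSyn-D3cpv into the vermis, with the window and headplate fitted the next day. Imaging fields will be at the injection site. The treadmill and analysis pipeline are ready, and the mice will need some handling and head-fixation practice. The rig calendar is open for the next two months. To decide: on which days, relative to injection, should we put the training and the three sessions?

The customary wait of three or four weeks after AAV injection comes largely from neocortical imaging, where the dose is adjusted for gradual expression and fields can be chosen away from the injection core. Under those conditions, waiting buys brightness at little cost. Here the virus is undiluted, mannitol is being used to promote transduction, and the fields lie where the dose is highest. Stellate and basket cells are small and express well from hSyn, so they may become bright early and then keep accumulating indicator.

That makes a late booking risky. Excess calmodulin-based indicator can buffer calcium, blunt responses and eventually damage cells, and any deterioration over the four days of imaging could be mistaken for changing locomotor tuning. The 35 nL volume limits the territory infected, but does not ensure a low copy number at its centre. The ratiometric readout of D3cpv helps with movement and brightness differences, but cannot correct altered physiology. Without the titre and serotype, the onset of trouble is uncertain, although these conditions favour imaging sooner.

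The booking therefore depends on the last day the cells can be trusted, and reasoning cannot tell us whether that is a week or a month away. For that we have only limited experimental evidence from similar preparations. Stellate and basket cells expressing D3cpv from this promoter can be ready to image within three or four days, and can begin to degenerate at around day 12 even with mannitol, which appears to delay the damage. Axons bleb first, and cells die over the following days. The cause is unresolved, and moderate brightness is no guarantee of health.

Allowing a margin on that observed timing, we should finish by day 10 and move as much training as possible ahead of surgery. Book handling and apparatus familiarization on days −7 to −1, gentle head-fixation practice on days 3 and 4 for mice that are well, and imaging on days 5, 7 and 9, leaving one spare day. A quick structural stack at each session, repeated on day 12, will show whether beaded axons or missing cells appear early enough to put any recording in doubt.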